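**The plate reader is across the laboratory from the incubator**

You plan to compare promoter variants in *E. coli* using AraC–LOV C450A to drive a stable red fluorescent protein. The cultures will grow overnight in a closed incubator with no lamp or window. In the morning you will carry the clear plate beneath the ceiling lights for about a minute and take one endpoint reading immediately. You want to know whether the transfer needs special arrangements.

**When lighting matters.** This hybrid loses activity under prolonged blue illumination despite its mutation. Around 6 W/m² delivered continuously for 16 hours switches it off. An experiment that depends on it staying active under a lamp therefore calls for exposed and foil-wrapped cultures of both the hybrid and insert-free AraC, taken through the whole schedule.

**What applies here.** Your cultures do their growing in darkness, and the reader detects red fluorescent protein that has already accumulated. Even if the ceiling lights were to alter the hybrid's activity during the walk, that stable pool would remain. A change in transcription needs time to show up through synthesis, maturation and dilution, and a minute is too short to shift an overnight total appreciably. The reading thus represents the dark incubation, whether or not C450A protects the regulator on the way.

**What to do.** You need no safelight or additional illumination controls for this transfer. Have the reader ready, carry the plate over normally, and measure fluorescence and cell density straight away with your usual blanks.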